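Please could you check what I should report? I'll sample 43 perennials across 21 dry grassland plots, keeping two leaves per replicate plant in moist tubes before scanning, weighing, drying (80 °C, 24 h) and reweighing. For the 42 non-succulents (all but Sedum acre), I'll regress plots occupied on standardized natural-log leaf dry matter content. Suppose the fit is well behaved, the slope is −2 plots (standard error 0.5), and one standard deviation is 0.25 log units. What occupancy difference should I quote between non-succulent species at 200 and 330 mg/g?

Let's begin with what the balance responds to. Dry matter content is dry mass divided by water-saturated fresh mass, so anything that changes the water present at either weighing can imitate a difference in tissue. Water left after drying would make a leaf look richer in dry matter. That is a credible concern for a fleshy, water-retaining leaf, but Sedum acre is outside our regression. For ordinary grassland leaves, 24 hours at 80 °C should leave too little to matter.

At the first weighing, incomplete hydration would raise the ratio, and surface droplets would lower it. Moist tubes and normal blotting should keep these errors to roughly a few percent. We can set that beside a between-species standard deviation of 0.25 log units, or about 28%. Even a random error of 5% would flatten the slope by only about 4%, well within its uncertainty. If there were no real association, such errors would leave us with a slope near zero. To manufacture one four standard errors from zero, they would need to be large and to track occupancy, and nothing here suggests that.

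Now we can convert the contrast. The ratio is 330/200, or 1.65, and its natural logarithm is 0.50. Dividing by 0.25 gives two standard deviations. We multiply by −2 plots per standard deviation to get −4 plots, and the standard error scales in the same way, from 0.5 to 1.0. With 40 residual degrees of freedom, the 95% margin is about two plots.

We should report that non-succulent species at 330 mg/g are predicted to occupy about four fewer of the 21 plots than those at 200 mg/g, with a standard error of one plot and a 95% confidence interval of roughly two to six fewer. This is an average association across the 42 species.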